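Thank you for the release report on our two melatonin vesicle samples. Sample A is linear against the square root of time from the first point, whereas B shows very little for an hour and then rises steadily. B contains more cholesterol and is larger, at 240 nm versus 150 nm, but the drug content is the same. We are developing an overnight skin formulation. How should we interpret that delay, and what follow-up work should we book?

The delay most likely reflects slower escape of melatonin from B's vesicles. Cholesterol generally makes fluid bilayers less permeable, and larger vesicles have less surface per volume and may have more layers. Because size and cholesterol both changed, we cannot yet say which matters more. A may also contain more free melatonin, giving it an immediate start despite equal total content.

Some lag can come from the test itself, through membrane equilibration or early concentrations too low to quantify. Steady release also looks delayed on a square root plot, so B is worth replotting against ordinary time.

I would book the following, in order:

1. Measure free and entrapped melatonin by ultrafiltration, with a filter recovery check. This is the quickest test, and substantially more free drug in A would help explain its head start.

2. Repeat release for 12 hours at 32 °C with six cells per sample, adding points at 15, 30, 45 and 90 minutes. Include melatonin solution and blank vesicles freshly spiked with drug. A similar lag in the solution implicates the method, while a lag only in loaded B supports retention by the vesicles. A test membrane can also slow one vesicle formulation while passing solution normally. That may not apply here, but to check, run both samples on a second membrane material and assay the used membranes. If B's lag and retained melatonin both fall, suspect the original membrane.

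3. Test B's composition at about 150 nm. If the delay remains, cholesterol is the likely cause. If it disappears, size or layering is more likely.

4. Compare A and B on excised human skin, or pig skin for cheaper screening, at about 5 to 10 mg of formulation per square centimetre. Measure permeation and skin retention over the intended wear time, protecting samples from light.

On a limited budget, book the first and fourth. An hour's delay need not be a drawback overnight, and the skin's own barrier may mask it. For local action, favour the sample leaving more melatonin in viable skin at eight hours. For sleep support, early permeation matters more, making A the provisional choice. Keep both until you have the skin results.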